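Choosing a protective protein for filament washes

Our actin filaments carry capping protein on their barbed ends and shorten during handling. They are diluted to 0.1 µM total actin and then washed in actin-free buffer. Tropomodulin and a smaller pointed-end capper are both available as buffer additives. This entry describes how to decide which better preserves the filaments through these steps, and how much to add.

1. Compare the proteins by depolymerization at the dilution used in handling. This readout can mislead when the aim is to block growth or estimate affinity, because some cappers stop addition at far lower doses than they need to slow loss. Here, actin stays at or below 0.1 µM, well under the pointed-end critical concentration of about 0.6 µM. The ends are shrinking, so the ordinary dilution assay answers the question and an elongation series is unnecessary.

2. Polymerize 10 µM actin, 20% pyrene-labeled, with 0.1 µM capping protein. Covering the barbed ends ensures that the falling signal mainly reports loss from pointed ends.

3. Incubate portions with a range of concentrations of each additive, keeping one portion without additive. Use the same filament stock throughout, because the rate depends on the number of ends. Tropomodulin typically acts half-maximally around 0.1 to 0.2 µM, whereas another capper may require many micromolar.

4. Dilute to 0.1 µM actin in wash buffer containing the intended final additive concentration. This keeps the protective protein from being diluted away. Mix gently, since broken filaments expose new ends.

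5. Fit each decay to a single exponential and divide its rate by the additive-free rate. This puts both proteins on a common scale.

6. Fit r = 1 − A·c/(K + c), where r is relative rate, c is additive concentration, A is maximal fractional protection and K is the midpoint. Extend the series if it has no plateau, since A and K will otherwise be poorly defined. Record K as a half-maximal inhibitory concentration.

7. Choose the protein that leaves the lowest rate at a practical dose. About nine times K provides 90% of its maximal protection. Include that concentration in every wash, because bound capper can dissociate.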